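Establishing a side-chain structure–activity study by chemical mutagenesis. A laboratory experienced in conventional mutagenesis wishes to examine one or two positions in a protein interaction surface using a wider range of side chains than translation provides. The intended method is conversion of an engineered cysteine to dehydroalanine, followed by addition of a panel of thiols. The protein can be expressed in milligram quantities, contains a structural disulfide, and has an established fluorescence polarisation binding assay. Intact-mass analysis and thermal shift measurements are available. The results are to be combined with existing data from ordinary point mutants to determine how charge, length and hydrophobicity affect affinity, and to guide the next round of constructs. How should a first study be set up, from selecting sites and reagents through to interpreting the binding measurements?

Start with one or two exposed positions where mutations change affinity without destabilising the protein, away from the disulfide. Replace any other free cysteines. Choose about eight thiols: cysteamine, thioglycolate, 3-mercaptopropionate, mercaptoethanol, and ethyl, propyl, isobutyl and benzyl thiols.

Reduce gently, desalt, and treat 1 mg/mL protein with about 50 to 150 equivalents of 2,5-dibromohexanediamide in phosphate at pH 8, for 30 minutes at room temperature and then one to three hours at 37 °C. Once the 34 Da loss is complete, desalt, split the batch and add thiols at 20 to 100 mM, rechecking pH. Put wild type through everything, since these thiols can open the disulfide. Desalt, then require over 90% conversion, a similar melting temperature and no free thiol by Ellman's assay.

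Measure full binding curves from two independent preparations, alongside wild type and key existing mutants, and convert Kd ratios to binding free energies.

Addition usually gives both D and L epimers, which intact mass cannot distinguish. If only one binds in an equal mixture, apparent affinity is about twofold weaker, so avoid interpreting differences that small. Compare trends within the chemical series, and pool the datasets only where matched pairs, such as the cysteamine adduct and lysine, agree at that site. Include the lysine mutant taken through the same chemistry to check for treatment effects.

Carry forward gains above roughly threefold. A gain could depend on the D epimer or a subtle conformational change and vanish in the nearest natural residue, so compare the two directly before designing constructs around it.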